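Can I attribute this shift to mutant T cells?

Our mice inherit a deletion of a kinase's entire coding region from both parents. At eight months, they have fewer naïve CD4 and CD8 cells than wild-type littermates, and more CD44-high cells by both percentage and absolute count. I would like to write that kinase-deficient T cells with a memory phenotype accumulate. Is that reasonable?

Yes, it is. This pattern needs extra care in conditional knockouts such as CD4-Cre lines, where a few cells avoid deletion and can refill the CD44-high compartment as mutants disappear. Your mice inherited two null alleles, so every T cell lacks the gene and there are no intact cells to take over.

Go ahead with the usual littermate comparison and show the absolute subset counts. You do not need to genotype sorted populations. Keep the words "memory phenotype", since either altered differentiation or homeostatic expansion of the mutants could produce this shift.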